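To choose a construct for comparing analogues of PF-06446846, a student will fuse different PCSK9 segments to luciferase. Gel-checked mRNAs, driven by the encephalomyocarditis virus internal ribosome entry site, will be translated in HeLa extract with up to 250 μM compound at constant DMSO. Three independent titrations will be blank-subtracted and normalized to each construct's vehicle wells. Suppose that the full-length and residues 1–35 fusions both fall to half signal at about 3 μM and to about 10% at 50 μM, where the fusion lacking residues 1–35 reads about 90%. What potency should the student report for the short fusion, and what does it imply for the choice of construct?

A fall in luminescence could reflect stalling on the PCSK9 sequence, but it could also arise if the compound inhibited luciferase, initiation at the viral entry site or the extract's translation machinery generally. The fusion lacking residues 1–35 tests these possibilities, because it shares the reporter, entry site, extract and solvent. To explain the result, a general effect would have to remove about half the signal at 3 μM. Instead, this control loses only about 10% at 50 μM, roughly seventeen times that concentration, where the other two constructs lose 90%. Any general suppression near the midpoint should therefore be negligible. It could grow toward 250 μM, so the highest points should be viewed alongside the control, but they do not determine the half-signal concentration.

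A second question is whether a residual plateau separates the half-signal concentration from the fitted midpoint. With only 10% remaining at 50 μM, the difference must be small. A simple inhibition curve with a 3 μM midpoint predicts about 6% remaining there, close to the observation, and a floor of 5–10% would move the fitted value only to roughly 2.4–2.7 μM.

The student should report an IC50 of about 3 μM for the residues 1–35 fusion in this HeLa extract assay, with the interval from the three titrations. This is a functional potency under these conditions, and need not equal a binding constant or cellular potency. The short fusion matches the full-length one in both potency and depth of inhibition, while deleting the segment largely abolishes the response. Residues 1–35 are thus sufficient for the sensitivity and necessary for nearly all of it. The short fusion is a sound choice for comparing analogues, with the parent compound as the reference and the deletion fusion retained as the counterscreen for each analogue.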